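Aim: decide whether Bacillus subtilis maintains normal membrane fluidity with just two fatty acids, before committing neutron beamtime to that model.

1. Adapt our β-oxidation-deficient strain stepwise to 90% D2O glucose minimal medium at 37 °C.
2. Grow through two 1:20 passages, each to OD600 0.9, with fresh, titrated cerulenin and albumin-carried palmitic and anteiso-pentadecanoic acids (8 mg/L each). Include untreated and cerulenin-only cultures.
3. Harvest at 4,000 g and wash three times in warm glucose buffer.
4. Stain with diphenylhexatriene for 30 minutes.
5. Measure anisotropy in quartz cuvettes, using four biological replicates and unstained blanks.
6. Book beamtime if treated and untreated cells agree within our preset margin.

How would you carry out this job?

Your two passages dilute the original lipids roughly 400-fold, so inherited fatty acids should be negligible, and the β-oxidation defect limits breakdown of the supplements. Continuing synthesis is less easily dismissed. A cerulenin-only culture that fails to grow shows dependence on the supplements, but rescued cells could still make some native branched chains or desaturate palmitate. Normal fluidity might then belong to a membrane with more than two fatty acids.

Diphenylhexatriene anisotropy is most straightforward in dilute, nearly clear lipid vesicle suspensions, where depolarization comes from probe motion. Whole bacteria scatter strongly, which depolarizes both the exciting and emitted light and makes membranes appear more fluid. Unstained blanks subtract background but cannot restore that lost polarization. Harvesting at the same OD does not fix the turbidity after three washes, especially if treatment alters cell shape, pelleting or lysis. Scattering could therefore create a difference or hide a real one, and agreement is what triggers your booking.

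Albumin also binds the dye and could contribute a high anisotropy, but three washes should remove nearly all of it. Bacillus tends to lyse when deprived of energy and remodels its lipids when chilled, and your warm glucose buffer guards against both. Recovery from cerulenin during staining should be limited, since inhibition is covalent and buffer supports little new protein synthesis. Heavy water is common to both groups, so it should not bias the comparison.

I would run your protocol with two additions. First, read a short dilution series of each stained suspension at the growth temperature, and compare the groups at matched turbidity where anisotropy no longer changes with dilution. Second, analyze fatty acid methyl esters by GC-MS from the same washed cells, to confirm that the two supplied chains make up nearly all the total. If composition holds and anisotropy agrees, I would book with reasonable confidence that average chain order, the aspect of fluidity this dye reports, is preserved.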